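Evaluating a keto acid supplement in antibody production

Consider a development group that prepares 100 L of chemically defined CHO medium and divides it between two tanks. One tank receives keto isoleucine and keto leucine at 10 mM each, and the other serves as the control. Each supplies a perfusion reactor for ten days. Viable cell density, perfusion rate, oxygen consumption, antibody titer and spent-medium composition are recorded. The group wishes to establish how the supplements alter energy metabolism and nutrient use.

Measure riboflavin in each finished medium before either reaches a reactor. A common batch does not guarantee a common supply, because keto isoleucine at this concentration may remove around two thirds of the vitamin, and keto leucine may also hasten its breakdown. Riboflavin provides cofactors for the TCA cycle and respiration, so a shortage could resemble a direct metabolic effect. The size of the loss is only roughly known, and its mechanism, rate and biological effect are unsettled. Titer may still improve.

1. Assay the intact vitamin, as its products may escape detection. Exclude ion suppression by standard addition or a labeled internal standard. Record pH, osmolality and keto acid concentrations too.
2. Repeat the assay on cell-free samples kept under storage, feed and culture conditions, and limit hold times accordingly. If riboflavin matches throughout, no remedy is required.
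3. Where loss exceeds assay variability, shield the medium from light and add the keto acids immediately before use or separately. Alternatively, replace the riboflavin or lower it equally in a control. Confirm these untested remedies by measurement.
4. Obtain steady-state uptake from q = D × (Cin − Cout)/Xv, where D is perfusion rate, Xv is viable cell density, and the concentrations are that reactor's measured inlet and outlet. Deduct chemical loss in the vessel. If the inlet were assumed to be 1.0 µM but were really 0.4 µM, an outlet of 0.2 µM would make uptake appear four times too high.
5. Test whether restoring riboflavin alters the response before assigning it to the supplements.

Other reactions seem to matter less. Thiamine forms adducts at 37 °C without appreciable depletion, cysteine forms thiazolidines that are probably still bioavailable, and keto leucine may react with pyruvate. To screen a new formulation, analyze fresh medium at several doses and flag dose-dependent signals with R² above 0.8, setting aside possible ionization artifacts within 0.1 minutes of the additive's peak.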